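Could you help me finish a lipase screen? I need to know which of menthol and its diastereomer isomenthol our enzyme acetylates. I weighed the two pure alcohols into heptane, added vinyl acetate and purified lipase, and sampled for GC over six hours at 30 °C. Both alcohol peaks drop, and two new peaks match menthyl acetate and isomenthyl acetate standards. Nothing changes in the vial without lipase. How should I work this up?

You can use the normal depletion analysis. Falling peaks mislead when an epimerase used to prepare the mixture lingers and feeds one isomer into another. You weighed yours in as pure compounds, and these alcohols do not interconvert under your conditions, so there is no leftover activity to hunt for.

Calibrate the GC response for both alcohols and both esters. At each time, calculate conversion as one minus the remaining alcohol concentration divided by its concentration in the lipase-free vial. Confirm that each ester accounts for the alcohol lost, and report both isomers as substrates.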